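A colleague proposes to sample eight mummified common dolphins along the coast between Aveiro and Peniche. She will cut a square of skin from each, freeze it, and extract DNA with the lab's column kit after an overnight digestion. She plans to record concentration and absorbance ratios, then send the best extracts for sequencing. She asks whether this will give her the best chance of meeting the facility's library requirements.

The plan should deliver good quantity and purity, where skin excels, but the facility will also judge fragment length. On that measure, frozen muscle does better in mummified dolphins. It qualifies more often for PCR-free and degraded-input libraries, although standard whole-genome requirements may remain out of reach.

The main change is to collect ample muscle from below and behind the dorsal fin and hold it at −20 °C. Her skin squares should become the reserve and go into 96% ethanol, which leaves their DNA less fragmented than freezing does.

She also needs a gel or automated electrophoresis trace for each extract, since a high concentration is no guide to integrity.

Because the outcome varies among laboratories, and skin's overnight digestion may be partly responsible, she should verify it on three of the eight. That means trying both tissues in both storage conditions, with digestion times matched, followed by a gel and a long cetacean-specific PCR.

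I recommend proceeding with frozen muscle unless that PCR favours another combination.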